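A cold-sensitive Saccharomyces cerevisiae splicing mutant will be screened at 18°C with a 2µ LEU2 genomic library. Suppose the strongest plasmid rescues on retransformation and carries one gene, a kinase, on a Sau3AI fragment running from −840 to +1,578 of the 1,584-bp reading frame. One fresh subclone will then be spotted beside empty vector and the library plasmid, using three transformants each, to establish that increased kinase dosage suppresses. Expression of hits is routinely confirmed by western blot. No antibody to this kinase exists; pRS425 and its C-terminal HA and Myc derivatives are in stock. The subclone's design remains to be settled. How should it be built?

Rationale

The subclone has to show that extra copies of the normal kinase suppress, so the first consideration is what the library plasmid actually encodes. Its insert ends six base pairs short of the end of the reading frame. Counting the stop codon within the 1,584, it lacks the last amino acid, the stop and the terminator, and translation will continue into vector sequence. The rescuing protein therefore has an altered C terminus and probably a foreign tail.

Such a small change is often harmless, and the catalytic domain is very likely intact. However, an extreme C terminus can carry a targeting signal, a docking site or a degradation signal, and disturbing one could yield a mislocalized or deregulated kinase that suppresses where the normal protein would not. Retransformation cannot reveal this, because it tests the same allele again. Neither could transferring the existing fragment into another vector.

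The HA and Myc derivatives are attractive because they would permit the customary western blot. Yet either would also replace the free native end with a foreign extension. A tagged subclone could thus reproduce the artefact, and its agreement with the library plasmid would look like confirmation. With only one construct planned, the blot does not justify that ambiguity, particularly as a tagged band would provide no comparison with the undetectable endogenous protein. Promoter and copy number raise less concern, since the 840 upstream bases already support rescue and pRS425 retains 2µ replication and LEU2 selection.

The subclone should be built untagged in pRS425, using wild-type genomic DNA amplified from −840 through the complete reading frame, its natural stop and roughly 300 bp of downstream sequence, stopping short of any intact neighbouring gene. The insert should be sequenced, then spotted at 18°C as planned, with the western omitted. Rescue is the more likely outcome and would support dosage suppression. Failure beside a rescuing library plasmid would point to the altered ends of the original clone.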